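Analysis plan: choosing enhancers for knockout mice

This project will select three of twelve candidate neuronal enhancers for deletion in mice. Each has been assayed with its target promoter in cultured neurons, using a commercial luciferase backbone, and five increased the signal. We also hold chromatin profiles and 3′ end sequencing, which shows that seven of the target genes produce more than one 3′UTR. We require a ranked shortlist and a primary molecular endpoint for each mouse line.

Ranking will wait until candidates at the seven multi-UTR genes are retested. The backbone's SV40 polyadenylation site is almost fully efficient, so the existing scores could eliminate enhancers that improve cleavage at weak sites.

Each native promoter will be assayed at equimolar doses with SV40, without and with enhancer (A, B), and with about 100 bp spanning the gene's proximal site in place of SV40 (C, D). From normalized activities we will tabulate transcription as B/A, processing as (D/B)/(C/A), and net output as D/C.

Candidates remain eligible if B/A reproducibly exceeds one, or if both other ratios do. The second route also requires reduced read-through with unchanged mRNA stability and start site. Because this mechanism has few established examples, it will not be presumed for any locus.

Eligible enhancers will be perturbed in resting and stimulated neurons and ranked by their endogenous effects on isoforms and total mRNA. For processing candidates, the mouse endpoint will be the long-to-total mRNA ratio after stimulation, since total mRNA and protein could remain steady. Transcriptional candidates will use total mRNA.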